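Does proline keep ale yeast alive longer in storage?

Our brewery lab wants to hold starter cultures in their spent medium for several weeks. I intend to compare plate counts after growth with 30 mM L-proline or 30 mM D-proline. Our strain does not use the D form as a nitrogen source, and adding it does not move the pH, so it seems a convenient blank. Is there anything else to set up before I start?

Add starters without any supplement. Your checks exclude two mechanisms, but D-proline could still affect survival. In laboratory yeast, D-serine cannot replace L-serine and leaves pH unchanged at 10 mM, yet gives a smaller lifespan extension at 10–30 mM, with none at 5 mM.

That may not carry over to proline or ale strains, so test both forms at 5, 10, 20 and 30 mM. At each dose, compare mean lifespans with confidence intervals: L minus untreated gives your storage benefit, D minus untreated checks your blank, and L minus D measures stereospecificity.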